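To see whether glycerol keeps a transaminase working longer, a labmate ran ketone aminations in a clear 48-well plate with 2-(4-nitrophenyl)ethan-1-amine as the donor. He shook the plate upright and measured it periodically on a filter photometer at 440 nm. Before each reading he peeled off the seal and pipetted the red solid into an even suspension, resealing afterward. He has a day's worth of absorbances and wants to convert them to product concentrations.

Rerun the plate tightly sealed with clear adhesive film, shaking it upside down so the liquid touches the adhesive. Turn it upright for each reading, measure through that same film, and invert it again. The red solid collects on the adhesive as a transparent, quantifiable layer, whereas his opaque suspensions are only semi-quantitative, however evenly mixed. He must never change the film, because the accumulated signal leaves with it. For this well size, he should check leakage and linearity using identically handled pyruvate standards reacted to completion, then take concentrations from their calibration line.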